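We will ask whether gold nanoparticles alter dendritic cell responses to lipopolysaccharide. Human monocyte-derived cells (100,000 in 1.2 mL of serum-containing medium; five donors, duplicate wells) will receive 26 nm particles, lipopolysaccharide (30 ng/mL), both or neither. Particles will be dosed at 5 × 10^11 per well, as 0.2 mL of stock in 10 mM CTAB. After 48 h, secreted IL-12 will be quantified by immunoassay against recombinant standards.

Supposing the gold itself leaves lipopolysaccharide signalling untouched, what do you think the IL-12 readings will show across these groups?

CTAB is a cationic detergent that stabilizes gold particles but also dissolves cell membranes, and IL-12 secretion requires cells that stay alive for hours after stimulation. Could this dose damage them enough to matter? Diluting 0.2 mL of 10 mM stock into 1.2 mL gives about 1.7 mM CTAB, roughly a hundred times or more the concentrations that typically harm cultured cells. Serum will bind some, but far too little to protect them, so essentially all cells in the particle wells should die early.

Untreated wells should therefore show little or no IL-12, and lipopolysaccharide alone should give a clear, donor-dependent rise. Particles alone and particles plus lipopolysaccharide should both read near background. This would resemble complete suppression of the response even though the gold has no effect on signalling.

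The particles should be replaced with citrate-stabilized ones, or exchanged into a coating such as PEG-thiol and thoroughly washed. The revised experiment should include a viability stain and a vehicle control made from the final particle-free supernatant, with and without lipopolysaccharide.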